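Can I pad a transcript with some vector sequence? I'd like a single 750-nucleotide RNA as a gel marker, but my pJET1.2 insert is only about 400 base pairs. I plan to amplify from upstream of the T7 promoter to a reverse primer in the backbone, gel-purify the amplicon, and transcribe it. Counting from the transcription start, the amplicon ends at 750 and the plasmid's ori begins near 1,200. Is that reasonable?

Yes. Backbone padding can cause trouble when the transcribed stretch crosses the replication origin. With a pJET1.2 derivative linearized past that region, about half of the T7 transcripts end within it, leaving two RNA lengths in the tube.

Your reverse primer ends the template about 450 bases short of the origin, so the polymerase never meets that site. You have no reason to enlarge the insert or change vectors. Order the primer, make the RNA, and give it the ordinary denaturing gel check you would give any marker.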